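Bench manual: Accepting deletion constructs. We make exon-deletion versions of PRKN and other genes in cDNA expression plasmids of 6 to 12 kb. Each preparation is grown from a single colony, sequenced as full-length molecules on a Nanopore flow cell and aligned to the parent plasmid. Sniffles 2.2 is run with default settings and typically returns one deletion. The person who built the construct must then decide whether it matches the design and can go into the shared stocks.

In a diploid genome, one deletion call can leave the genotype open, because Sniffles applies a coverage filter to events over 50 kb and may reject a larger deletion on the other allele. These plasmids are at most 12 kb and are read from end to end. No deletion in them can reach that threshold, so keep the default settings and follow the ordinary checks.

1. Compare the called breakpoints with the design, because a deletion of the right length can still be in the wrong place.
2. Confirm that the main read-length peak matches the expected plasmid size. A substantial peak at the parent's size suggests a mixed preparation.
3. Build a consensus and align it to the intended construct, since structural calling does not report point mutations or very small indels.
4. Check the reading frame across the junction, because an unintended shift changes the downstream protein.
5. If everything agrees, accept the single call as the intended deletion and deposit the plasmid with its consensus, so that later users can verify their stocks.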